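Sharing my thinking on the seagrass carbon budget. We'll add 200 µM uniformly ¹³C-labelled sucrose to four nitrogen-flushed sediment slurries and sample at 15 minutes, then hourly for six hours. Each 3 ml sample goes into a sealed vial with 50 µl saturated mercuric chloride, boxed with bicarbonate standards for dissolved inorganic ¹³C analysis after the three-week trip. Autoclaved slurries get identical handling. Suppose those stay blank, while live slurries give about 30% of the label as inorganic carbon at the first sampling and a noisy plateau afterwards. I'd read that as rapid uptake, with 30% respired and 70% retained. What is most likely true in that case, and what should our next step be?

Thirty percent of 200 µM sucrose, at twelve carbons each, is 720 µM inorganic carbon produced in fifteen minutes. That seems remarkably fast for anoxic sediment, especially with nothing further over six hours. Abiotic breakdown or contaminated label should appear in the autoclaved slurries, so the conversion is probably biological. Leaky vials could add noise, but wouldn't create labelled carbon.

When did the biology happen, though? Every sample also spends three weeks in its vial, so the sampling times mean something only if the mercury stops metabolism. Saturated mercuric chloride is roughly 0.27 M, giving about 4.5 mM here. That is ample for seawater, but seagrass sediment can carry millimolar dissolved sulfide, plus iron sulfides and organic matter that capture mercury. The slurry could neutralize its own preservative, with surviving sulfate reducers then making more sulfide.

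In that case, all the vials would incubate for essentially three weeks and reach similar endpoints, giving just this noisy plateau. The autoclaved controls would stay blank because they were already dead, and the bicarbonate standards would be fine, so neither tests the kill.

I think continued metabolism during storage is the most likely explanation, though I can't be certain without knowing the sediment's binding capacity. I wouldn't infer rapid uptake, or call the other 70% retained, since it could include dissolved fermentation products such as acetate.

My next step would be a time-zero test on live slurry, adding the usual mercury first, then the label, and comparing vials analysed immediately with vials stored for three weeks. Labelled inorganic carbon accumulating in storage would confirm failed preservation. I would then repeat the time course, filtering each sample immediately through 0.2 µm into a sealed, headspace-free vial containing the mercury.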